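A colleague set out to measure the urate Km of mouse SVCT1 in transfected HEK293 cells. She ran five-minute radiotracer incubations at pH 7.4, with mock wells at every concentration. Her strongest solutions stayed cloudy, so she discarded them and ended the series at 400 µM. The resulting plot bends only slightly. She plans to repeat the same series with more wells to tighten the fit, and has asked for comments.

The series ends where her urate stopped dissolving, well short of saturation. Extra wells will do little without higher concentrations, and pH 10 buffer makes 1.5 mM workable.

She might expect dianion formation and alkaline stress to cost over half the signal. For SVCT1, however, five-minute uptake is about the same at pH 10 as at pH 7.4. The evidence is limited and allows modest differences, so she should verify this first.

She should compare 10 µM labelled urate at both pH values in sodium-matched Krebs–Ringer buffer, using 20 mM CAPS for pH 10 and staying within linear uptake. Clearance is cellular counts per milligram per minute divided by medium counts per microlitre, with mock clearance subtracted at each pH.

If the ratio and its confidence interval lie near one and the cells stay intact, she can run the whole series at pH 10. She should multiply clearance by concentration, fit v = Vmax × S/(Km + S), and label the constants as pH 10 values, since equal tracer uptake establishes only similar Vmax/Km.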